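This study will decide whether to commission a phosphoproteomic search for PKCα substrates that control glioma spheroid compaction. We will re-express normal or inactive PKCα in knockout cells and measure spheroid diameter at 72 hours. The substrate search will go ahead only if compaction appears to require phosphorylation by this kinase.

The primary comparison will include empty vector, wild type, D463H and D463N. These mutants are equally inactive but differ in cellular regulation, so failure of just one could send us looking for substrates that compaction does not need. Only lines with matched, near-endogenous PKCα protein will enter the analysis.

Because results are not uniform across laboratories, we will verify regulation locally. Dephosphorylation, degradation and partitioning in 1% Triton X-100 will be scored at 0, 4 and 24 hours in 500 nM PMA. The mutant nearest wild type, expected to be D463H, will carry the greatest weight.

Rescue will be calculated as (mutant − vector)/(wild type − vector), using mean diameters. Values clearly above one will be examined for a gain of function, since D463H is not a neutral control. Otherwise, rescue by either mutant will redirect the project toward non-catalytic functions.

Failure of both will trigger ATP-binding measurements and then acute inhibition, allowing for conformational effects of ATP-competitive compounds. We will commission the search only when neither mutant rescues and these follow-ups support a catalytic role.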